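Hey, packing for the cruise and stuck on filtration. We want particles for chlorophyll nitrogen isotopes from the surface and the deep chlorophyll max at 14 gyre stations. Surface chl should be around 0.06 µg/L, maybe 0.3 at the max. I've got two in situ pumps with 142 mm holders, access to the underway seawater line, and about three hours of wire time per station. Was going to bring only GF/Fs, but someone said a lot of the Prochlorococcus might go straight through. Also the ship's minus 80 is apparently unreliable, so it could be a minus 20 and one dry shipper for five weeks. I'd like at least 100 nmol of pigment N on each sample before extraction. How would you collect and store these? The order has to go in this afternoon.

Order 142 mm glass fiber filters rated at 0.3 µm, such as Advantec GF-75, and bring the GF/Fs too. GF/Fs usually catch most Prochlorococcus chlorophyll, so they're an acceptable fallback, stacked in pairs, but the finer grade is cheap insurance. Get about 100, plus an inline holder and flow totalizer, and combust the filters at 450 °C for four hours.

Your 100 nmol N is about 22 µg of chlorophyll, which means 370 L at the surface and 75 L at the maximum. I'd aim for 600 to 800 L and at least 200 L, respectively.

Put both pumps at the maximum, located from that station's fluorescence profile, and pump for two hours. Even 2 L/min gives you duplicates of 240 L. Take the surface sample from the underway line, which needs four to five hours at 2.5 L/min but no wire time. Flush it well, shade the holder, keep the pressure to a few psi, and change and pool filters if flow drops. Compare its chlorophyll with a surface Niskin at the first station, and if the line is losing pigment, move one pump to the surface. At that station, also put a GF-75 behind a GF/F and measure chlorophyll on each to see what passes.

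Drain the filters, fold them inward, wrap them in combusted foil and freeze immediately. Give the dry shipper one sample per depth and station, checking beforehand that 28 packets fit. Keep duplicates in the minus 80 with a temperature logger, moving them to the minus 20 if it fails. Some chlorophyll will degrade at minus 20, but pheopigments and chlorophyllide retain the nitrogen, so those samples should be usable if you collect these products too.

Many dry shippers hold for only two to three weeks, and less when opened daily, so add liquid nitrogen for recharging to today's order. Failing that, transfer everything to the coldest working freezer before it warms.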